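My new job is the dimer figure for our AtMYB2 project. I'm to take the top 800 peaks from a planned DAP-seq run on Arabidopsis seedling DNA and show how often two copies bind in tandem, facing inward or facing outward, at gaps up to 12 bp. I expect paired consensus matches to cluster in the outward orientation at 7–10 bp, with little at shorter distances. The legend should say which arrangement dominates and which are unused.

I should learn full-length dimer matrices before ranking arrangements or calling any unused. In vitro, AtMYB2 binds an outward-facing site with a 0–1 bp gap in which one half has entirely different base preferences from the monomer. Consensus pairs will show nothing there, yet it can be the commonest dimer, in roughly a tenth of top peaks. My legend could name the wrong winner.

The essential job is high-throughput SELEX, using full-length protein and 101-bp random inserts. I'll assemble matrices from enriched seeds plus their single-mismatch neighbors, keeping several per arrangement where needed. Neither half gets tied to the monomer, or I would rebuild the same blind spot.

Next I'll scan the 800 peaks and their shuffled versions, initially at p = 0.00001, and take real hits over shuffled hits. I expect strong enrichment for the tight matrix. Some of its lead over strings may come from being protein-specific and accepting mismatches, so the odd half needs its own test. I'll change that half's informative bases and rescan, expecting a severalfold fall. A nearly unchanged count would mean the normal half may be doing the work.

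Then I'll score bound and unbound 200-bp genomic windows by best match, comparing precision–recall area for monomers alone against monomers plus each dimer. Improvement supports the altered motif, even though accuracy will remain low. The wide dimers may add little despite binding well.

Should I use a relative's matrix, I'll also simulate selection driven only by AtMYB2's own looser motif. If that gives the same enrichment, overlap is a sufficient explanation.

Last comes a gel shift over a range of protein concentrations, with the intact site, a mutated-half version and a single site, to confirm dimer binding.

The 7–10 bp outward sites can stay as consensus counts, since both halves resemble the monomer. I'll draft those bars first and label flat tight spacings "unresolved" until the SELEX matrices can fill them in.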